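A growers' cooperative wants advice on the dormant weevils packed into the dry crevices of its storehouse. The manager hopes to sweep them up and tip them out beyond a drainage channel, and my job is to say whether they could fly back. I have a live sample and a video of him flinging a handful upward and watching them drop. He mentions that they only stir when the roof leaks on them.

That remark about the roof is my best lead. The video can't separate weevils that are unable to fly from weevils that are unmoved by being flung. If I call them flightless and he dumps them on soaked ground, he may supply exactly the prompt they were missing.

So I want them somewhere wet, with air as the only easy exit. I'll put an unglazed earthen tile in the middle of a tub, pour water halfway up it, and make sure the top is wet and the moat unbroken. Then I'll set down roughly 20 weevils taken at random and count how many fly away. Those that sit tight get "no flight," and swimmers get their own column. A preliminary run will tell me how long to wait.

I'm borrowing this from a single darkling beetle species, so it may not transfer. Should the weevils just paddle across or stay put, I'll check with active ones and look for another escape stimulus. Even a takeoff won't tell me their range, but it would rule out promising him that they're grounded.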